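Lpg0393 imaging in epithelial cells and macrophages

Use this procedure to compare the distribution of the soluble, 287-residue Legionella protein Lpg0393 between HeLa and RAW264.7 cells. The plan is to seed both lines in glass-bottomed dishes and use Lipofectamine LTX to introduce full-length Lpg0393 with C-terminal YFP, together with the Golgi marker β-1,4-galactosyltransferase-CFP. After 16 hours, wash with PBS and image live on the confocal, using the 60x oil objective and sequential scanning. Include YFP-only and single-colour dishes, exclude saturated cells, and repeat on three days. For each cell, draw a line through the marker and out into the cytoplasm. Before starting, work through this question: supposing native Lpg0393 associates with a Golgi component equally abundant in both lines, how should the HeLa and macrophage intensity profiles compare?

The YFP sits at the C-terminus, where many Legionella effectors carry their signal for export through the Dot/Icm system. At about 27 kDa, it is also nearly as large as Lpg0393 itself, so it is reasonable to ask whether it could cover something needed for targeting.

The export signal does not matter here, because the transfected cell makes the protein directly in its own cytoplasm. To prevent Golgi association, YFP would have to obstruct the binding surface or block a motif that needs a free C-terminus, such as a prenylation site. Nothing given about this soluble protein points to either, and a terminal fluorescent protein usually leaves binding through a folded domain intact. The same fusion also goes into both lines, so any weakening of binding would be shared and would not be expected to create a difference between them. The construct is suitable for this comparison.

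Expect the two sets of profiles to look alike. In both HeLa and RAW264.7 cells, YFP intensity should rise to a peak that coincides with the galactosyltransferase-CFP peak beside the nucleus, then fall to a lower, fairly even cytoplasmic level representing unbound protein. The YFP-only control should be diffuse through the cytoplasm and nucleus, with no enrichment at the marker.

The macrophages are smaller and rounder and generally transfect less efficiently, so their peaks may differ in width and raw brightness, and more fields will be needed to collect enough cells. Subtract background, align the traces on the CFP peak and normalise each to its own cytoplasmic YFP level. Compare cells of similar, moderate expression, and summarise the Golgi-to-cytoplasm ratio for each of the three days. With the binding partner equally abundant, both lines should show a Golgi peak with broadly similar enrichment over the cytoplasm.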